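A neuroscientist would naturally assume that a calcium sensor more sensitive to single nerve impulses gives bigger flashes during visual stimulation. Yet a newer, faster sensor can give much smaller ones, partly because brief peaks fall between frames and probably also because less signal accumulates. Judged by the old standard, healthy animals look impaired.

Researchers modelling brain vessel malformations in newborn mice can also be misled by habit. A gene dose that seems modest produces dozens of lesions where two were wanted, because customary doses aim to reach many cells and a lesion needs only a rare event. In each field, a sense of the normal amount belongs to the circumstances in which it was learned.

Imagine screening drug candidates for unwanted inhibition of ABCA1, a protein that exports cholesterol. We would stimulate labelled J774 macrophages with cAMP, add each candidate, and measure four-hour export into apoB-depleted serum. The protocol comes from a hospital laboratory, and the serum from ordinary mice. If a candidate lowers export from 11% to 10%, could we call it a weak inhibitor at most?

The hospital's experience is the old standard here, and changing the serum is like changing the sensor. ABCA1 contributes substantially with human serum, so we would expect a strong inhibitor to cause a large fall, and might clear one by mistake.

With mouse serum, only about 1 percentage point of the usual 10–12% depends on ABCA1, with a range of 0–2. This estimate comes from one laboratory, and may reflect a scarcity of the lipid-poor particles that ABCA1 loads. A one-point fall could mean complete blockade.

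Test candidate and solvent on both stimulated and unstimulated cells, at least in triplicate, and ask how much of the cAMP-dependent increment survives. Include lipid-free apoA-I as an acceptor, since its severalfold response to cAMP should make inhibition much easier to see.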